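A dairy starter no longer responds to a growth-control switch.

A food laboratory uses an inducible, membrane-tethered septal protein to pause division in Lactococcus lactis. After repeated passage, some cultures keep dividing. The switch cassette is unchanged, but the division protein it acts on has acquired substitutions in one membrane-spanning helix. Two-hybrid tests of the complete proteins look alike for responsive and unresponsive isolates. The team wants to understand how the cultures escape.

The inhibitor may no longer be reaching its target. Matching colour does not exclude this, because a transmembrane substitution can destroy recruitment in the native host and leave the full-length reporter signal looking normal. Support for this comes from a single Bacillus protein pair, so verify it in Lactococcus as follows. The imaging and the fragment assay matter most.

1. Locate the inhibitor. Recreate each substitution in the parent's own chromosomal gene so that no normal target remains. Express fluorescent inhibitor with a second-colour division marker, and calculate occupied rings divided by total marked rings. Blot for intact fusion at comparable abundance. If proteolysis interferes, knock out the responsible protease throughout the strain set. Rings that form but lack inhibitor indicate lost recruitment.

2. Identify the part that directs it to the septum. Make shortened versions and chimeras with a protein of matching topology. Judge position separately from growth arrest, and select on position. Without a stable fragment that localizes alone, skip the fragment assays and state a more cautious conclusion.

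3. Retest interaction. Pair both the fragment and the complete inhibitor with parental and escape targets in the same two-hybrid run. The fragment can reveal weakening that the complete protein conceals.

4. Verify in Lactococcus. Co-immunoprecipitate fragment and target from independent cultures, scaling recovery to the parent. Split fluorescent protein complementation can show where they meet.

5. Establish dependence. Localization should vanish on depleting the target and survive depletion of another complex member. Altering the inhibitor's proposed interface should abolish both localization and arrest. Structural predictions cannot replace these tests.

6. Size uninduced cells, since overactive division typically shortens them.

Attribute escape to impaired recruitment when normal-sized cells lose septal inhibitor and bind the fragment poorly. If cells are short or inhibitor stays at the septum, investigate activation or tolerance.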